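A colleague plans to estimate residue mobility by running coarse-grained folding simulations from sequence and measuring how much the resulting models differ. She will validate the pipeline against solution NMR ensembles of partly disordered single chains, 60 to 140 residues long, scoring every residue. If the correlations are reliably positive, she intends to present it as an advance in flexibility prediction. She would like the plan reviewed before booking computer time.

An NMR ensemble is a set of models fitted to the same experimental restraints, and its flexibility profile records how much those models disagree along the chain. Just ranking predicted coil above strand above helix correlates positively with that profile. IUPred, DISOPRED3 and PROFbval do not rank residues significantly better than this rule. Her pipeline could therefore meet its stated criterion while adding nothing to a secondary structure prediction.

The essential revision is to make beating the rule the criterion for success.

1. Reserve proteins that played no part in tuning the simulations.
2. For each NMR ensemble, slide a 10-residue window along the chain, superposing the models separately in each window. Average each residue's RMSD over the windows containing it.
3. Run PSIPRED on the sequences, and score helix as 1, strand as 2 and coil as 3.
4. Within each protein, calculate the Spearman correlation with RMSD for both the simulation and the rule, then subtract the rule's value from the simulation's.
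5. Report the median difference, its confidence interval and a Wilcoxon signed-rank test.
6. Also control for predicted disorder and distance from the termini, for example by partial rank correlation. The rule has not been compared directly with these controls, so she needs both.

She should judge the absolute score against a median of about 0.7, which is all that CABSflex reaches even when given the experimental structure. A sequence-based method can beat the rule with a little under 0.5, as FRAGFOLD-IDP and DynaMine do.

A clear win would support only better ranking of ensemble spread. It would not show which signal the simulations capture, since merely distinguishing tails from other coil could win. Without a clear win, she should claim no advantage and add proteins if the interval is wide. I recommend booking the time once this comparison is in the plan.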